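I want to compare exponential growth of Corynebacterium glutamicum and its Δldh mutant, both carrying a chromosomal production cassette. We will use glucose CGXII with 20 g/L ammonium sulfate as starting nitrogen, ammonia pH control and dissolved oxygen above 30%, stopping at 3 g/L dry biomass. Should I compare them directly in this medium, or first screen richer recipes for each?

Plasmid loss would be most people's worry, but your cassette is chromosomal. More interesting is that a nutrient arrives through a controller responding to the cells. When one strain triggers less feeding, hunger can look like a genetic handicap. Oxygen-limited Δldh cultures can reach only half their parent's biomass in urea-free CGXII, and urea repairs this, possibly by making up for reduced ammonia dosing or by supplying CO2.

That problem belongs to cultures short of oxygen, where the parent makes abundant lactate. Yours will be fully aerobic, so respiration regenerates NAD+ and neither strain relies on lactate formation. The starting ammonium also far exceeds what so little biomass needs. Take your first option: use the present medium, inoculate replicate vessels equally, and compare the slopes of log biomass against time.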